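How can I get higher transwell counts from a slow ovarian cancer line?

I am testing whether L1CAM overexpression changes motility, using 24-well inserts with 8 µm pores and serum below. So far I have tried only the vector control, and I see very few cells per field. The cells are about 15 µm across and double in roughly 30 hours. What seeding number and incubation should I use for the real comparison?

Most people would load more cells and leave them longer, but with an adhesion molecule that can give you the opposite answer. Even a perfect single-cell suspension can regroup on a packed membrane. The stickier line then stays on top and is scored as less motile. Seed lightly and fix early, however slow your line is.

Start by working out coverage, which is cell number times footprint divided by membrane area. On 0.33 cm², 2 × 10⁴ of your cells occupy about 10%, while 2 × 10⁵ occupy all of it. Use the first for individual motility and run the second beside it to see what crowding does.

Pilot both lines, because your control cannot show how the overexpressers clump. Try 4, 8 and 16 hours as first guesses, all within your doubling time. View the top of each membrane before you swab it, and settle on the first countable time at which both lightly seeded lines are largely single cells. To increase your totals, count the entire underside and add replicate inserts.

Next, calculate the overexpresser-to-vector ratio for every density and time, comparing densities only at the same time. If the ratios match, crowding is an unlikely explanation. If they differ or fall on opposite sides of one, show both without pooling and rely on the light seeding for individual motility.

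For an independent adhesion check, shake single cells in a nonadhesive dish for 15 minutes at about 80 rpm, then count clusters exceeding ten cells. L1CAM can also be shed, so put each line's conditioned medium beneath parental cells. The soluble form may attract cells while the surface form holds them back.

Support for reversal is limited, adhesion has not been proven to cause it, and the crossover density is unknown. Your paired densities will show whether it matters here. Light seeding will not answer questions about collective migration.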